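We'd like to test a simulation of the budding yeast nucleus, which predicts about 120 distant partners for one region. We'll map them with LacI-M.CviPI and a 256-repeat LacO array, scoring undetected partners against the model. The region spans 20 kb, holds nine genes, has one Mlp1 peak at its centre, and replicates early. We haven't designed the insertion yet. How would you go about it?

You intend to treat absences as evidence, in a region that is clamped at one point. A detector near a clamp probably has little freedom to move, so it may fail to register something simply because it never gets there.

The natural choice, the middle of your region, is its nuclear pore attachment. An array there could miss most of the predicted partners and lead you to reject a sound model, all while giving excellent local methylation.

Viewpoints within about 3 kb of such a site recover several-fold to over tenfold fewer distant contacts than those at 6–9 kb. Insert yours 7–9 kb from the central peak, which keeps it inside the region, and confirm that no peak just outside is closer. Compute the model's predictions for that exact position. If cloning forces you near the centre, don't count missing partners against the simulation until you have repeated the map from beyond 6 kb.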